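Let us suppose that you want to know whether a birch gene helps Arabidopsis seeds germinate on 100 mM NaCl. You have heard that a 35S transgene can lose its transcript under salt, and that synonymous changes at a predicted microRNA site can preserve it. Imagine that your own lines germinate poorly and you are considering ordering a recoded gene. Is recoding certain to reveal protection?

No, although it is a workable option. With willow SmAP2-17, native lines lose transcript on salt, while recoded lines can keep it on moderate salt and germinate roughly three times as well as wild type on high salt. Transcript loss likely hides the protection. But separately made lines can also differ in insertion site, seed batch and starting expression. A salt-induced microRNA is one possible cause, unrelated silencing is another, and recoding has not been shown to outperform other remedies.

So measure first. Harvest at least three lines, in biological triplicate, after 48–72 hours with and without salt. Subtract the mean Ct of salt-stable references from the transgene Ct to get ΔCt, and compute retention as 2^−(salt ΔCt − control ΔCt). Use any lines that hold expression. If all fall beyond replicate variation, your negative result is inconclusive, and you should test an unrelated reporter with the same promoter and terminator.

A falling reporter implicates those shared elements. Order the recoded gene when the reporter stays steady and you find a candidate site, then assay native, recoded and wild-type plants together on both media.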